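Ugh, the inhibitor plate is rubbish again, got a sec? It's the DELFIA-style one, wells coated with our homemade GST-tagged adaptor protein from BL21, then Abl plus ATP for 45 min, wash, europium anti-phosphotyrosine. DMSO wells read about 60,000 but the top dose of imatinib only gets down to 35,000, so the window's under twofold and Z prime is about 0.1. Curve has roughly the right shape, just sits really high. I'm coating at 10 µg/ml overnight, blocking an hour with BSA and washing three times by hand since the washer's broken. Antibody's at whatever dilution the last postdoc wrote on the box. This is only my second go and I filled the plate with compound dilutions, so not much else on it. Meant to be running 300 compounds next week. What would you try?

My bet is background from too much europium antibody plus too little washing. Run one control plate with no ATP, no Abl, no coating and the full reaction, each at about 25, 50, 100 and 200 ng/ml antibody. Wash six times with 300 µl TBS-Tween after the antibody, tapping dry.

- If uncoated wells without Abl are high, the antibody is sticking. Use less, and block for two hours with high-purity BSA.
- If coated wells without Abl are high but uncoated ones aren't, it's binding your protein prep. Try coating at 1 to 3 µg/ml, then repurify if needed. If that fails, the adaptor may have picked up phosphotyrosine in E. coli. Try lambda phosphatase on coated wells, washing it out before Abl. A drop points to phosphate, but some can resist, so check a stubborn signal by mass spectrometry.
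- If adding Abl without ATP raises the signal, phosphorylated Abl is probably staying on the adaptor. Use less enzyme and add a 0.5 M NaCl wash.
- If those controls are all low, inhibition is incomplete, as imatinib is weaker against activated Abl. Check with 1 µM dasatinib, bring ATP near its Km and shorten the reaction to stay linear.

Keep enhancement solution away from anything that has touched the antibody, since traces of europium contaminate it badly.

Before screening, run half a plate each of DMSO and fully inhibited wells and aim for Z prime above 0.5, then keep 16 of each per plate. If hand washing is still too noisy, borrow a washer or switch to a no-wash assay such as ADP-Glo.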